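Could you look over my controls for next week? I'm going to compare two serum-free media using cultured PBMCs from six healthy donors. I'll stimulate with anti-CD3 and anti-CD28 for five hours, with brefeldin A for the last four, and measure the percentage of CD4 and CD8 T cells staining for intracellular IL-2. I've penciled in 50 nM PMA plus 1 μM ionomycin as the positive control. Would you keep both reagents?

Yes, keep both. Ionomycin can be left out when the measurement is IκBα loss or p65 phosphorylation at 30 minutes in cultured healthy PBMCs. There, 50 nM PMA covers essentially all T and B cells, with LPS supplying the monocyte control. Your endpoint is IL-2, whose transcription requires calcium-dependent NFAT as well as NF-κB, and ionomycin provides that calcium signal.

1. For each donor in each medium, prepare a vehicle well, an antibody-stimulated well, and a well with 50 nM PMA plus 1 μM ionomycin.
2. Incubate for five hours at 37°C, adding brefeldin A to every well after the first hour.
3. Stain for viability and surface markers, then fix, permeabilize and stain for IL-2.
4. Set the IL-2 gate from the matching vehicle well. PMA lowers surface CD4, so allow for dimmer staining when you gate the subsets.

A clear IL-2-positive population in the control well shows that the cells can make the cytokine in that medium and that you can detect it. Run the combination as you planned.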